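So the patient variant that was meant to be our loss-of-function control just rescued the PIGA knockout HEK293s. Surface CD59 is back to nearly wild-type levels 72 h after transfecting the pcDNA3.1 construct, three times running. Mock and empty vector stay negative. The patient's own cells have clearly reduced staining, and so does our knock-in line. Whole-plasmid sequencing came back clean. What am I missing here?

The variant is most likely a hypomorph, and you're overexpressing it. Germline PIGA variants in patients generally retain some function, and the CMV promoter in pcDNA3.1 can make enough weak or unstable protein to restore surface CD59. The patient cells and knock-in express it at native levels, so I'd trust those.

For a loss-of-function control, use a large deletion removing the catalytic domain. Be careful with patient truncations, since some retain activity.

To reveal this variant's defect, move it and wild type to a weak promoter, such as a minimal TK or TATA-only promoter. While you clone, try tenfold and hundredfold less plasmid, keeping total DNA constant with empty vector. Cotransfect a fluorescent marker and compare median CD59 intensity in matched, dim gates, since percent positive hides partial defects. FLAER makes a useful second readout. If the variant falls behind wild type at low dose, that confirms it, though even a few CMV-driven copies may still rescue.

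If the weak promoter doesn't separate them either, use single-copy integration or rely on your knock-in, with parental and knockout cells alongside.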